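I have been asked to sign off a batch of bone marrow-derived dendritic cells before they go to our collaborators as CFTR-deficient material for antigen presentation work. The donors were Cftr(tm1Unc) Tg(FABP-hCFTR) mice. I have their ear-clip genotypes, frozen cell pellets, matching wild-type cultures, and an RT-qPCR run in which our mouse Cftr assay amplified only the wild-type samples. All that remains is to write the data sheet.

A quick signature would certify these cells as lacking CFTR when I only know that they lack the mouse version. The donors also carry human CFTR. Its promoter is supposed to be intestinal, yet macrophages from this strain express it. I cannot assume that dendritic cells do the same, but neither of our checks would have noticed.

I will treat the RNA with DNase and run a human CFTR assay beside a mouse-specific one covering the disrupted region. The plate needs wild-type cells, human epithelial cells that express CFTR, and reactions without reverse transcriptase. If I have to use primers that recognize both species, amplification with those alone points to the transgene, and I will sequence the product to rule out leftover mouse transcript. Then I will blot with an antibody that binds both proteins, ideally beside transgene-free null cells.

If neither species' CFTR is present, the batch can go. If the human form appears, we need donors without the transgene, because normal antigen presentation could otherwise be mistaken for evidence that CFTR is unnecessary.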